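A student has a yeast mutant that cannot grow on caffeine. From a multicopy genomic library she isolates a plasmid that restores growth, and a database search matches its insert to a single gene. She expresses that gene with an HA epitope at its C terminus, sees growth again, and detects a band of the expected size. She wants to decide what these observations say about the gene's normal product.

Genomic library fragments can break off within a gene, leaving the neighboring vector DNA to encode the end of its protein.

**How can she tell what her plasmid makes?** She should sequence across both edges of the insert and find the gene's start and stop codons. If the stop is absent, she translates onward to the first one in the vector, noting losses and additions. A gene lying wholly inside the insert raises no fusion concern, although its tagged subclone still needs an untagged comparison.

**Why doesn't the HA result settle the matter?** HA extends the same end that a vector fusion would. If disturbing that end causes suppression, both constructs will work even if the natural protein does nothing. The band establishes only expression.

**Which experiment does settle it?** She should place the unmodified, full-length gene, with its own promoter and 3′ UTR, in the same vector. It must share caffeine plates with her two plasmids and an empty control. Only comparable growth justifies crediting extra wild-type protein. Until then, her claim covers just the constructs tested.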